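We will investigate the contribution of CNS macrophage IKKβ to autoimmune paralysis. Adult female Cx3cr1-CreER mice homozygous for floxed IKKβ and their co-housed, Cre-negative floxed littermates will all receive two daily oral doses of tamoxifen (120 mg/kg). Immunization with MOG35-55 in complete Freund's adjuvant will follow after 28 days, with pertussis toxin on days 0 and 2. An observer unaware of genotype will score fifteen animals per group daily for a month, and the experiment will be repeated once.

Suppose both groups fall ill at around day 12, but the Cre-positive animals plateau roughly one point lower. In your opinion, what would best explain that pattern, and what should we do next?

Let's start with which cells lose IKKβ. Tamoxifen recombines Cx3cr1-expressing monocytes and some dendritic cells too, so could we be seeing a peripheral effect? We would need a substantial share of the infiltrate to remain deleted. Even allowing a week or two for drug clearance, inflammatory monocytes turn over within days from largely unrecombined progenitors, and onset comes 40 days after dosing. Some long-lived peripheral macrophages will stay deleted, but they are poorly placed to drive cord damage, and unchanged onset argues against a major priming defect.

Now, what else do our reagents do? Tamoxifen acts on oestrogen receptors, its vehicle and oral dosing can disturb the gut, and adjuvant and pertussis toxin stimulate microglia. Both groups share all of these, along with their cages. The unmatched item is the CreER allele, which in the usual lines replaces one copy of Cx3cr1. However, complete CX3CR1 loss tends to worsen this disease, so a full point of protection from losing one copy is unlikely. Lasting Cre toxicity after brief adult induction is also a weak candidate.

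Our best explanation is therefore that IKKβ in CNS macrophages amplifies inflammation and damage once T cells arrive, with little influence on when disease begins. That includes both microglia and long-lived border macrophages. Next, we should confirm deletion in sorted cord microglia, with blood monocytes alongside, then compare NF-κB target expression, infiltration, demyelination and axonal injury at the plateau. Adding tamoxifen-treated CreER mice without floxed IKKβ to the repeat would complete the attribution.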